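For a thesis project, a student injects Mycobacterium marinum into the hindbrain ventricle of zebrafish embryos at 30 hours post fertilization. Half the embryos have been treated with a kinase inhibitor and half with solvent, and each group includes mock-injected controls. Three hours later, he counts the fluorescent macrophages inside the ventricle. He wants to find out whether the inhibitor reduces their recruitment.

**1. When can counting only inside an injected cavity give a misleading measure of recruitment?**

It misleads when responding cells approach the cavity but stay outside. This happens in the infected zebrafish ear at 4 days post fertilization, when macrophages enter the otic vesicle less readily than they do a day earlier. For that assay, one includes the neighboring tissue or injects at 3 days.

**2. Does this student need to enlarge his counting region?**

No, he does not. He injected the hindbrain ventricle at 30 hours, and at that site and stage a count within the cavity after three hours works well. The difficulty in older ears gives him no reason to add a surrounding band, so he should keep his measurements.

**3. How should he calculate the inhibitor's effect?**

He should subtract the mean mock count from the mean infected count within each treatment, which accounts for cells already present or drawn by the injection itself. He then compares the two net values and reports the uncertainty of their difference, treating each embryo as one observation. A clearly smaller net value with the inhibitor supports reduced recruitment in this assay.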